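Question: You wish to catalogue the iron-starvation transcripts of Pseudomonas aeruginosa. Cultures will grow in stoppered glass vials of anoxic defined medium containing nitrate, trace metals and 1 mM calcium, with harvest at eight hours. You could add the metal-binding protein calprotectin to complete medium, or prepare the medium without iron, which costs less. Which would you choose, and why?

Model answer: Both treatments restrict a resource on which the response itself may depend. Changing gene expression takes energy, so the more crippling of two shortages can produce the smaller signal.

In these vials energy comes from nitrate respiration, an iron-expensive process. Probably for that reason, omission can nearly halt growth and lower cellular iron while hardly moving PrrF or pvdS. The culture would look convincingly starved, but the catalogue would miss central starvation genes and might mostly describe arrest.

I would choose calprotectin, which can permit growth and strongly induce both markers, perhaps because some iron remains obtainable. Both arms should contain 5 µM Fe(II) and start at OD600 0.05 from a replete preculture. One receives 10 µM calprotectin and the other the same volume of buffer. The protein also captures zinc, manganese and nickel, so I would follow znuA and mntH2 and avoid assigning every change to iron. Since the advantage has not held in all laboratories, I would sequence only after confirming continued growth and induction of PrrF, feoB and phuR.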